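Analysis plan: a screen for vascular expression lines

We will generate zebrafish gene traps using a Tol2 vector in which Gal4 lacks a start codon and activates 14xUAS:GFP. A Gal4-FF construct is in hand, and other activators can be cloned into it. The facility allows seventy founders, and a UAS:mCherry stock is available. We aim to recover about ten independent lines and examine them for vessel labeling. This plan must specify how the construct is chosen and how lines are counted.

Construct. Gal4-VP16 will be the default. At approximately one line per seven preselected founders, seventy should supply about ten, whereas Gal4-FF would supply about three at most. The favored explanation is that FF activates the reporter below the level needed to see trap events. That could arise from low potency as a fusion at endogenous levels, or alternatively from scarce functional protein owing to fusion instability or a construct error.

Embryo comparison. Both vectors will be sequenced and injected at 25 pg, with and without 25 pg of Tol2 mRNA. Three-day embryos will be imaged under identical settings, and groups lacking transposase must be dark. We will compare brightness, since simply counting fluorescent embryos could pass an unproductive vector.

Line counts. The brightest 20–30% of survivors will be raised and crossed to UAS:mCherry. Only patterns with both colors will count. Green-only patterns will be classed as enhancer traps.

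Health. Even strongly fluorescent VP16 lines can lack overt larval defects, but vessel measurements will include noncarrier siblings to detect subtler effects.

Decision. Unless FF proves comparably bright, all seventy places will go to Gal4-VP16 founders.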